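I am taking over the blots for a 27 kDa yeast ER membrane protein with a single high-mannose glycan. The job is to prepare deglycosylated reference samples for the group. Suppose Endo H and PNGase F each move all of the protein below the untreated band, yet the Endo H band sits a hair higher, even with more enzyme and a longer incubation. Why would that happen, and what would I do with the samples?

My first instinct would be to blame the Endo H, but uncut protein should remain at the untreated position, and here everything would have moved.

I know that the products differ chemically. Endo H leaves one GlcNAc, whereas PNGase F removes it with the rest and turns the asparagine into aspartate. A slight gap like this can occur with fly Rh1, another small membrane protein. That is slender evidence, so for yeast it is a possibility I must check. The sugar is my best guess at the cause, but the added charge could account for all of it.

First I need to exclude a lane artefact. I will match the buffers, stop both digests and mix some of each, then run that beside the separate digests and untreated protein, in duplicate. A repeatable doublet would show real separation. Telling sugar from charge would take asparagine-to-glutamine and asparagine-to-aspartate mutants, which this job does not require.

If the doublet holds, I will keep both samples as distinct references, labelled by enzyme. Otherwise, I will not use this gel to judge one sugar versus none.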